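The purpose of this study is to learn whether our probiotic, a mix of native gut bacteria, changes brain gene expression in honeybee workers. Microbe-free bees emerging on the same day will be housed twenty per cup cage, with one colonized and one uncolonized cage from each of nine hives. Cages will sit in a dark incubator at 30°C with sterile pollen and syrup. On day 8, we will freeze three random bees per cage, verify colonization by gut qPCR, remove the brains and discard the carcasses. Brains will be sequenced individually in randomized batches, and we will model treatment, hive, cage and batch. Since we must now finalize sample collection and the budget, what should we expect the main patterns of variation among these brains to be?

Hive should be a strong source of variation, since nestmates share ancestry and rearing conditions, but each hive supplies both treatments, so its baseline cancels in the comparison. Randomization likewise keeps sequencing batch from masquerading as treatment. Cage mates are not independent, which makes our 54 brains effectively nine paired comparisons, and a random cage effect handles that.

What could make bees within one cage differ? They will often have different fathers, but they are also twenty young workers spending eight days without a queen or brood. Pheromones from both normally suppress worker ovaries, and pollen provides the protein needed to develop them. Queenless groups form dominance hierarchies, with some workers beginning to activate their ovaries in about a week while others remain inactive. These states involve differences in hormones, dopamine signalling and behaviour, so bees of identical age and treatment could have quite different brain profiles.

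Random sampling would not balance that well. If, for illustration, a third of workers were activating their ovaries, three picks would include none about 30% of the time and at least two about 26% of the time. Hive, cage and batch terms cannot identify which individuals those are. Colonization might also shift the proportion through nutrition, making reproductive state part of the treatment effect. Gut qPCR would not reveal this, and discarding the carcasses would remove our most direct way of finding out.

What else would we lose with the carcasses? Glands, body weight and cuticular hydrocarbons show how far a worker has moved from nursing towards foraging. Nothing in a dark cage of same-aged bees tells us that this should vary much, so the next point rests on a small amount of experimental evidence. Such groups commonly contain both nurse-like and forager-like workers by day 8, and that difference can affect many more brain genes than gut bacteria do. The mix varies among cages, so the sampling problem above applies to it as well.

We can be fairly confident that this split will be prominent, with hive also contributing and the probiotic effect probably smaller. We should budget to classify a surplus of randomly collected bees by hydrocarbons from their frozen, unwashed abdomens, noting weights, hypopharyngeal gland size and ovaries at dissection. Provided treatment has not shifted the mix, we should sequence a state-balanced set and model state. Otherwise, we should sample randomly and present both adjusted and unadjusted estimates.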